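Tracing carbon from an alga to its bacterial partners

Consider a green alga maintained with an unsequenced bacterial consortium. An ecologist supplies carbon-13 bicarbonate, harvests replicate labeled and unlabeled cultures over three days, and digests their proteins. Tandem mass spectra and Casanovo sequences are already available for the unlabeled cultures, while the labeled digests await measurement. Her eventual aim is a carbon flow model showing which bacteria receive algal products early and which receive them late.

Each predicted sequence is the software's best explanation of one imperfect spectrum. Repeated measurements of a peptide can thus produce both the true sequence and variants of identical mass that differ in a few residues. If all enter the database, a variant may score highest and pass decoy control. Its isotope signal then goes to the wrong organism or to none, distorting the carbon flow model. Rejecting the match afterward does not reinstate the true peptide.

Begin with predictions from material containing no more than about 5% carbon-13. Without unlabeled or lightly labeled material, the approach cannot be used. Before measuring heavily labeled digests, combine them with equal amounts of unlabeled peptides.

Next comes the decisive step. Pool the predictions and admit only those scoring above 0.99. Although some genuine sequences are excluded, the survivors face fewer rivals, and correct labeled identifications can rise overall. Search the entries as intact peptides at a 1% false discovery rate, and measure incorporation with MetaProSIP.

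Experience is confined to defined or enriched communities analyzed with Casanovo 3.5 and MS-GF+, so repeat the entire search at several cutoffs and examine which spectra change hands. Select the cutoff yielding the most labeled peptides that occur in at least two samples and match plausible reference proteins. Refiltering one result list reveals only losses.

To assess error, append tryptic peptides from an absent organism and calculate E(1 + 1/r)/(T + E), where E and T are the foreign and target peptides identified and r is their ratio in the database. About 1% is attainable. Nearly correct variants evade this estimate, so monitor the share matching no reference as well.

Finally, assign lowest common ancestors with leucine and isoleucine treated alike, demanding three replicated peptides per taxon. Investigate unassigned labeled peptides and unexpected taxa by similarity search. Build the model from the supported taxa, remembering that rare partners may be missed.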